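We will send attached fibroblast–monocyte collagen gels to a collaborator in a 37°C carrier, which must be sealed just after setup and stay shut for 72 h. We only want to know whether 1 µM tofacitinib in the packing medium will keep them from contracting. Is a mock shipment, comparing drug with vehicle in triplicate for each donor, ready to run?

Best answer. A lone dose long before a response can give a misleading negative, because it tests only one schedule. In these gels, tofacitinib on day 0 leaves contraction intact even though dosing at 24 h largely blocks it, a difference that is still unexplained.

That becomes an error only if you read the result as a verdict on JAK signaling. Your question concerns the packing medium itself, and the carrier cannot be opened later. If the treated gels contract, as is likely, "no" is the correct answer for your shipment. Run it as written, dosing at packing and comparing areas by donor at 72 h.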